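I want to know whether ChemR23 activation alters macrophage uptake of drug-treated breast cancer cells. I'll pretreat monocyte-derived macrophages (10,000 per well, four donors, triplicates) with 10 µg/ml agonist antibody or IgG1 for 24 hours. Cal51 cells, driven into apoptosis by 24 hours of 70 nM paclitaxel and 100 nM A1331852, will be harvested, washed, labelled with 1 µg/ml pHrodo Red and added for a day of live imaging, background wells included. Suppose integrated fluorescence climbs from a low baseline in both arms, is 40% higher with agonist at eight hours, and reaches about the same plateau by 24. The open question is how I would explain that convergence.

pHrodo uptake assays were established with microbial particles and apoptotic blood or thymic cells, which disperse well, do not multiply and stay dim until they reach an acidic phagosome. Cal51 is an adherent tumour line, so survivors or harvest-damaged cells could fluoresce or be eaten regardless of apoptosis. However, paclitaxel plus BCL-XL inhibition is a strong apoptotic stimulus, and viable, unopsonised cells are generally poor targets. The low baseline shows that labelling alone gives little signal, and target-only background wells would reveal later brightening. That background would have to dominate to erase a 40% difference, which is unlikely.

These targets could also carry drug into the macrophages. Washing and labelling remove most free drug, macrophages barely divide, and both arms receive the same preparation, so toxicity is unlikely to set the plateau.

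I would explain the convergence as faster uptake towards a shared ceiling. Both arms have the same finite supply of corpses and the same number of macrophages, so controls catch up as targets run out or capacity fills, while digestion limits further signal accumulation. The agonist accelerates delivery into acidic compartments without evidently increasing the final amount. Compare early slopes or time to half-maximum, and vary the target dose if you want to distinguish depletion from saturation.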